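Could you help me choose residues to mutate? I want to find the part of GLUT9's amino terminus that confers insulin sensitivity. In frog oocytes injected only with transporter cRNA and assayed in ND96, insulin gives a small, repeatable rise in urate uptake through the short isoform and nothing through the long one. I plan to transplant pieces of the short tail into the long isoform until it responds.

Hold the cloning, because your long isoform may already respond. You are relying on the oocyte's native receptor, and the 2 mM potassium in ND96 can mask a severalfold effect, even flipping which parent looks stronger.

Retest both parents in ND96 and in a version with NaCl replacing all KCl, used throughout insulin exposure and uptake. Subtract matching water-injected backgrounds, then calculate treated/untreated and treated minus untreated. Potassium withdrawal may move one baseline more, so different ratios can conceal similar gains. Design swaps only after checking both measures for a difference worth mapping.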